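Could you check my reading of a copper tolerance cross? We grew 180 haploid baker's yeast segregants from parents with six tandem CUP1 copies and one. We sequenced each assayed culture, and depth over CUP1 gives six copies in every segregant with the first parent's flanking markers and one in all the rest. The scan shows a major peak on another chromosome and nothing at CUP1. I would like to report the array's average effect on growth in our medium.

Go ahead with your ordinary scan. Flanking markers can hide a dosage effect when an array changes size during a cross, leaving offspring with a parent's haplotype but a different number of repeats. Your assayed cultures all match their parental counts, so the marker already represents six copies versus one.

Regress growth on the CUP1 marker and the major-peak genotype, and report the CUP1 coefficient with its confidence interval. If that interval excludes a difference you would care about, conclude that the average effect is small in this medium.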